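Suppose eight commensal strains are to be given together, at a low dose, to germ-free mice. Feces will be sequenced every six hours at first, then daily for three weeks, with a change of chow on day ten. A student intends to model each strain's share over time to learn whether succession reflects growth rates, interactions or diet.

**1. What is the standard analysis, and where is it weak?**

A log-ratio Lotka-Volterra fit is standard, but it treats total load as constant, and here the gut starts empty. Under large load changes, its growth rates can disagree completely with an absolute fit while interactions and perturbation effects fare better. That pattern rests on a lone antibiotic-treated mouse dataset, so colonization needs its own check.

**2. How should the student check?**

Measure total load N per sample and calculate s = N/mean(N). Fit one ridge model to log-ratios and another to shares multiplied by s. In the second, subtract the reference strain's parameters from every other strain's. Correlate growth, interaction and diet terms separately between fits. Repeat while dropping mice and varying the growth and interaction penalties.

**3. Which estimates may be used to explain succession?**

Use only those that keep their sign and rank and agree between models, whatever the variance of s. As a rough guide, if that variance approaches or exceeds 1, exclude the log-ratio growth rates from the explanation.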